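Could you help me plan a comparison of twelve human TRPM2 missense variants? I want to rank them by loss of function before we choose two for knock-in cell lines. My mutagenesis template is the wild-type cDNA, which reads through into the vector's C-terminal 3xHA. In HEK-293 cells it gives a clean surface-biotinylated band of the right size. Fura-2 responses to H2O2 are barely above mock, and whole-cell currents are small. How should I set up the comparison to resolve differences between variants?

Rebuild the template with one HA copy followed immediately by a stop codon before making any variants. A C-terminal triple HA nearly abolishes human TRPM2's H2O2 response and strongly reduces its ADP-ribose currents. The channel still reaches the surface, so your blot cannot reveal this. Every variant would inherit the defect, and extra replicates would only compare impaired channels more precisely.

1. Introduce a stop directly after the first HA repeat. Sequence to confirm the frame and that the other repeats lie beyond it.
2. Compare this construct with untagged TRPM2 and mock cells. One copy largely restores function, but full equivalence is unproven.
3. Measure Fura-2 responses to H2O2, then record with 0.2 and 0.6 mM ADP-ribose at matched pipette calcium. Divide peak current by capacitance to obtain current density.
4. Check that surface protein remains detectable. If the band is faint, load more or optimize the blot.
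5. Make the variants in the validated template, and rank their current densities against that parent, with surface expression alongside.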